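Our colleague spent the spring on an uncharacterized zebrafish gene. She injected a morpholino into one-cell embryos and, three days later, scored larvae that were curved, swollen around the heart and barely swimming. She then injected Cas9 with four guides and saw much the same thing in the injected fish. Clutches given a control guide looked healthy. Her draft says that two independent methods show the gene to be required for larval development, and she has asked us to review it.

That claim is premature. Many unrelated injuries produce swollen, sluggish larvae, so two separate artifacts can match, and a control guide cannot reveal what her own guides damage. She should breed two sequenced germline null alleles and score trans-heterozygotes identically, excluding maternal supply. If they share the defect, she can claim a requirement, ideally with rescue. If they are normal, she should inject each reagent into nulls and wild types. Protected nulls suggest genetic compensation, whereas sick nulls expose an artifact of that reagent. Meanwhile, she should call the requirement unconfirmed.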